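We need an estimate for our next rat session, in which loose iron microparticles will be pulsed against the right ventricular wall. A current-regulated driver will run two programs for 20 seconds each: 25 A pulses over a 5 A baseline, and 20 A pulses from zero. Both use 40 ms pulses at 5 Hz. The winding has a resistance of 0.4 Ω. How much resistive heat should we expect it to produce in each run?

Your first program never releases its grip, and objects held against a wall press on it instead of colliding with it. Probably for that reason, it will scarcely pace, since capture needs the field fully off for most of the cycle. That would matter if your estimate depended on the heart responding. But the driver sends the same current through the winding whether or not a beat follows, so the standard calculation applies.

Multiply mean squared current by resistance and time. The first program averages 0.2 × 625 + 0.8 × 25, or 145 A², giving 58 W and about 1.2 kJ. The second averages 80 A², giving 32 W and about 0.64 kJ. Use those estimates with no correction for capture.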